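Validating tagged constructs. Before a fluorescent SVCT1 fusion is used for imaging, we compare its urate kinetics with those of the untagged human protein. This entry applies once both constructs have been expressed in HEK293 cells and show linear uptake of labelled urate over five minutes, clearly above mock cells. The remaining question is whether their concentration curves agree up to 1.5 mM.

1. Plan on pH 10 buffer containing 20 mM CAPS, because it dissolves enough urate. Expect essentially undiminished five-minute SVCT1 uptake, since deductions for dianion and cell stress badly underestimate it.
2. Test each construct first with 10 µM urate at pH 7.4 and 10, matching sodium and subtracting mocks. The supporting evidence is sparse, and a tag could alter behaviour.
3. If uptake matches and cells stay intact, collect both curves at pH 10. Record that pH, because the neutral constants may differ. Otherwise, compare soluble concentrations at pH 7.4.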